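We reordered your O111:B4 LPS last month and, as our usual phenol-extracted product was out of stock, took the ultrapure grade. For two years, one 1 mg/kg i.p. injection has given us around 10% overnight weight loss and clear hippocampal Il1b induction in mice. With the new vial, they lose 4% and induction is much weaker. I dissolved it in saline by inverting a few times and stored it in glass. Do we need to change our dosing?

You may need a higher dose, but first remake the stock, because both the grade and the handling could be reducing the response.

The grade is the likeliest cause. Standard phenol-extracted LPS contains lipoproteins that activate TLR2 alongside TLR4, whereas ultrapure has these largely removed and can be milder at the same mass. Potency also varies by lot, so compare the EU/mg on both certificates. In addition, LPS forms aggregates that a few inversions won't disperse, and it adsorbs to untreated glass, especially when dilute, so your mice may have received less than 1 mg/kg.

1. Reconstitute fresh powder at 1 to 5 mg/mL in endotoxin-free water or saline, following the data sheet. Vortex vigorously for several minutes, warming to 37°C if needed. If you dissolved the whole vial, vortex it in its glass container for 30 minutes to recover adsorbed material.
2. Store single-use aliquots at -20°C in silanized glass or low-binding, endotoxin-free tubes, since ordinary plastic also binds LPS. Dilute in saline on the day and vortex before filling syringes.
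3. Pilot saline and 1, 2 and 3 mg/kg in three or four mice each, within your approved limits. Include the old product if any remains.
4. Measure overnight weight loss and hippocampal Il1b at your usual time. If 1 mg/kg now works, handling was the problem. Otherwise, take the lowest dose that restores both readouts.

If 3 mg/kg still falls short, or these animals must be compared directly with your previous two years of data, return to phenol-extracted O111:B4, even if that means waiting or using another supplier. More ultrapure LPS may match the weight loss without reproducing the same cytokine profile, so avoid pooling results across grades. Whichever you choose, reserve enough of one lot to finish the study, and check each new lot against the old before it runs out.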